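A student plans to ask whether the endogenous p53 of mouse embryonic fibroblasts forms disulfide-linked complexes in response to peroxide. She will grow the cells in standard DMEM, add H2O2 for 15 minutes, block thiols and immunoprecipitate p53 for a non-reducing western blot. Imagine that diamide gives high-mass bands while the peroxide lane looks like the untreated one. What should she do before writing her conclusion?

**1. Most people would first add more peroxide. Why might that fall short?**

In HEK293T cells overexpressing p53, larger doses do not overcome high-glucose culture, which leaves no clear complexes after a bolus. Low-glucose culture gives about as much as diamide. Her standard DMEM is high in glucose, and although the effect is unproven for endogenous mouse p53, she needs to compare media before calling it insensitive.

**2. How should she set up the comparison?**

She should split one culture into 4.5 and 1 g/L glucose, trying overnight and several days of adaptation. Each medium gets untreated, H2O2 and diamide dishes, harvested at about 15 minutes. She then blocks thiols, immunoprecipitates and runs each sample with and without reductant. Only reducible bands stronger than those in the matching untreated dish count as induced.

**3. What does each outcome tell her to do?**

If peroxide works in both media, she keeps her usual DMEM. If only diamide works, she tries continuous peroxide generation with glucose oxidase. If peroxide works only in low glucose, she adopts that medium and reports both results with their concentrations.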